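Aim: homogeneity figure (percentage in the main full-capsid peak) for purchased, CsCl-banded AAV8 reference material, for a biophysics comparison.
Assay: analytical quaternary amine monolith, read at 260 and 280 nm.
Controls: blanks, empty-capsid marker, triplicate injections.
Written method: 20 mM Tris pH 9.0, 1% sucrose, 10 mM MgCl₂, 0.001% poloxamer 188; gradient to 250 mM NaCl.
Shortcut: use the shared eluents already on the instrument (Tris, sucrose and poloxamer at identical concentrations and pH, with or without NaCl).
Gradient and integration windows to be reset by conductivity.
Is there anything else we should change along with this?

The shared eluents match the written method in Tris, pH, sucrose and poloxamer, but they lack the 10 mM magnesium chloride. That removes about 30 mM of ionic strength, which resetting by conductivity would roughly compensate for if magnesium chloride were just another salt.

Is it, for a capsid? Sodium chloride mainly screens charge and competes for the exchanger. Magnesium can also bind to the capsid surface, altering its charge and possibly its conformation, and it can affect empty and full particles differently. Matching conductivity may put the peaks near their expected positions without restoring their spacing or shape.

Nor are the full capsids necessarily one population. Caesium chloride banding selects by density, whereas the monolith separates by surface charge. Particles from a single band, after long exposure to concentrated caesium, may differ in which ions they retain. Excess magnesium could even out those differences, while without it the full capsids might broaden or split into several peaks. Alternatively, poorer resolution could merge a neighbouring species into the main peak. I cannot say which would happen with this lot, but either changes the very percentage being reported.

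Would the controls reveal it? Blanks exclude background and carryover, and triplicates show precision, including that of a reproducible artefact. The empty marker locates empty capsids without showing how full ones respond. The 260 to 280 ratio could identify a shoulder as containing DNA, but could not say whether it came from the material or the eluent. Adsorptive loss and pH effects are lesser worries, since the surfactant and buffer are unchanged.

The comparison could therefore attribute to the reference material a heterogeneity that depends on the buffer. Establishing equivalence would require making the proper eluents anyway, so testing the shortcut saves nothing.

Prepare dedicated eluents with 10 mM magnesium chloride in both, equilibrate the monolith in them, and run the written gradient and integration windows.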